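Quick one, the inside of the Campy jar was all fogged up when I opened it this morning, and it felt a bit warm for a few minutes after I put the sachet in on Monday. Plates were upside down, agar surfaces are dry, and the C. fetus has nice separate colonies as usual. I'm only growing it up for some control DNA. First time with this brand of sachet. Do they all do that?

Yes, that's normal for these sachets generally. The reaction that absorbs oxygen gives off heat, so they feel warm at first. The fog is moisture from the plates and sachet condensing on the jar, especially as it cools outside the incubator.

Dry agar and your usual separate colonies mean all is well, so go ahead with the DNA prep. Harvest soon after opening, and dry the jar before its next run.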